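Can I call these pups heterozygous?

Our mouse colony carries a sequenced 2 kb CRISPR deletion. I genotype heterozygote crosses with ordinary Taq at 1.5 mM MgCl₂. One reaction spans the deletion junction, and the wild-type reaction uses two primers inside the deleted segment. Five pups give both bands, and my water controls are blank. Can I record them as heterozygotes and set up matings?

Yes. False wild-type bands arise when a small indel leaves a nearly matching primer site that Taq can still extend from. That calls for testing hotter annealing and roughly 0.8–1.0 mM MgCl₂ on known mutants, since labs differ on what works.

Your deletion removes both wild-type primer sites entirely, so the mutant allele offers nothing there to misprime on. The wild-type band shows an intact copy, and the junction band shows a deleted one. Keep your usual mix and genotype controls, record the five as heterozygous, and set up the matings.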